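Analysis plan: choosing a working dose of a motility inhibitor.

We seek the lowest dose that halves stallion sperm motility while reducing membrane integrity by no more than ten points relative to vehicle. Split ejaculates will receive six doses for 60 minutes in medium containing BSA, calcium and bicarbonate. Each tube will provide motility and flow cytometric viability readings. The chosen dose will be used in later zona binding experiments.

Every sample will be stained with fixable viability dye, fixed and disaggregated before acquisition. We will use 30 minutes of dye, 2% paraformaldehyde, 10 minutes of 1% Triton X-100 and then Accumax, washing before and after the detergent. With live staining, motile vehicle sperm would clump and escape the gate, depressing baseline viability by around 20–30 points. Immobilizing doses would release them, so a toxic dose could pass as harmless. Dose selection will proceed only if vehicle integrity is no more than about four points below total motility.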